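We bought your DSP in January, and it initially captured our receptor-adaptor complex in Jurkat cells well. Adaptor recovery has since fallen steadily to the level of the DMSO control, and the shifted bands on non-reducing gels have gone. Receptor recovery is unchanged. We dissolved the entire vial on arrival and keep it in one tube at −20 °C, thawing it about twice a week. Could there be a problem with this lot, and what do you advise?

Your DSP stock has most likely hydrolysed. A lot that worked initially and then faded is unlikely to be faulty. DMSO absorbs water each time the tube is opened, especially while cold, and that water destroys the reactive NHS esters. Losing the shifted bands and adaptor while retaining the receptor fits this well. The solution cannot be rescued, so you will need fresh powder.

For your next attempt:

1. Store the powder desiccated at the label temperature, and let it reach room temperature before opening.
2. Dissolve a small amount in anhydrous DMSO just before use. For 25 mM, use 1 mg in about 100 µL. If weighing each time is impractical, freeze tightly sealed single-use aliquots with desiccant at −80 °C and use them within a few weeks.
3. Wash the cells twice in PBS, since serum, medium, Tris and glycine all consume DSP.
4. Use the conditions that worked in January, diluting into PBS at the last moment. Typical settings are 0.5 to 1 mM for 30 minutes at room temperature, followed by 20 to 50 mM Tris, pH 7.5, for 15 minutes.
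5. Keep DTT, TCEP and mercaptoethanol out of lysis, wash and non-reducing sample buffers, because they cleave the crosslink.

To confirm the cause, split one batch of cells between old stock, fresh DSP and DMSO alone, then blot for the receptor on a non-reducing gel. If the shifted bands return only with fresh DSP, discard the old stock.

If fresh DSP also fails, remake your buffers to exclude amines or reducing agents, and probe for an abundant protein such as tubulin. If that shifts but your receptor does not, the chemistry is working, so check adaptor expression and any stimulation step using an early-passage Jurkat culture. If nothing shifts with fresh powder, DMSO and buffers, send us the lot numbers and blot images so we can investigate.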